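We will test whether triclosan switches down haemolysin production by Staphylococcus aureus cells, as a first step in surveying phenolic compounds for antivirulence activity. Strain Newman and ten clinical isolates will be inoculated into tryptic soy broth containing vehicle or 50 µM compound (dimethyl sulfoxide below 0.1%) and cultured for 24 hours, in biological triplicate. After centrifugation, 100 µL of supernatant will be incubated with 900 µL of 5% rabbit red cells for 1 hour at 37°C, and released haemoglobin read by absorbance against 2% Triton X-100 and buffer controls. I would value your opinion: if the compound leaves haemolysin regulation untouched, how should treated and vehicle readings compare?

The dose is the deciding detail. Triclosan at 50 µM is about 14.5 µg/mL, whereas susceptible S. aureus is inhibited at roughly 0.01 to 0.1 µg/mL through blockade of FabI in fatty acid synthesis. That is an excess of about a hundredfold or more, and even isolates with reduced susceptibility are usually inhibited by a few µg/mL.

Because the compound is present from inoculation, Newman and most or all of the clinical isolates will barely grow, while the vehicle cultures reach stationary phase. Haemolysin output depends on cell number and on agr quorum sensing, which switches on at high density, so the treated supernatants will contain almost none. The Triton and buffer controls only set the limits of the lysis scale and cannot reveal this.

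Even with no direct effect on regulation, treated readings should therefore lie near the buffer blank, far below vehicle for every strain that is appreciably haemolytic. This would look like powerful antivirulence activity while reflecting ordinary growth inhibition. Dividing by optical density would not rescue cultures that never grew.

I recommend measuring the minimum inhibitory concentration for each strain, then choosing lower doses, probably in the nanomolar range, that leave growth curves and viable counts unchanged. Compare supernatant dilution series at matched density and growth phase, and confirm any reduction with hla and RNAIII transcript measurements. Each phenolic in the survey will need the same growth check.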